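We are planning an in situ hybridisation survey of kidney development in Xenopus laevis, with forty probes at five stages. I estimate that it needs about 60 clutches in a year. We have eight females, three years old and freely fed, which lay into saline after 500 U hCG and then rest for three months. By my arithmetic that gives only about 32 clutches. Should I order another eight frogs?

Your eight may well be enough. A rested female injected again after a week lays about as many eggs as before, so you can nearly double each cycle's yield.

Get ethical approval, give 500 U hCG on day zero and day seven, and then allow the full three months. Each frog undergoes one more procedure, and her corticosterone roughly doubles after it, against a rise of about half after the first. It settles by her next cycle.

Count embryos as well as clutches. The proportion cleaving in second clutches averages about two-thirds of the first week's, although chance, the day or the sperm could account for that. Over several sessions, fertilise second clutches and rested females' clutches in separate dishes with shared sperm, and compare egg counts and cleavage. Effects on later development are unknown, so compare kidney staining too before pooling embryos.

If cleavage is low, inseminate about 1.5 times as many eggs, checking whether this really closes the gap. Hold the frog order and start with paired inductions.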